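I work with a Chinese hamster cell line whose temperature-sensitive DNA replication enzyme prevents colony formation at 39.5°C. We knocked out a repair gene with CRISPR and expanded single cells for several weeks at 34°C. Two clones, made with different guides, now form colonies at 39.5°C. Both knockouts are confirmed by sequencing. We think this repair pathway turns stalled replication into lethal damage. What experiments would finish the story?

Your first experiment should establish whether those clones still lose the enzyme when heated. Many such enzymes are unstable, and recovering enough protein would explain the colonies without your model. Faulty replication can also raise mutation rates, while weeks of expansion favor healthier variants. Using two guides addresses off-target cutting, but both clones underwent the same selection.

1. Run a time course at 39.5°C to find when the enzyme disappears from the parental line. If it proves stable, rely on the genetic tests below.
2. At that time point, harvest wild-type cells, the parent and the two clones you assayed. Immunoblot with a loading control.
3. If a clone retains more enzyme than the parent, describe its survival as accompanying enzyme recovery and set the pathway claim aside.
4. Re-express the repair gene and sequence the conditional allele. The knockout itself might stabilize the enzyme, so do not assume a second mutation.
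5. Disrupt another gene specific to the pathway.

Your model becomes credible if the enzyme stays depleted, re-expression restores heat sensitivity and the second knockout also rescues.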